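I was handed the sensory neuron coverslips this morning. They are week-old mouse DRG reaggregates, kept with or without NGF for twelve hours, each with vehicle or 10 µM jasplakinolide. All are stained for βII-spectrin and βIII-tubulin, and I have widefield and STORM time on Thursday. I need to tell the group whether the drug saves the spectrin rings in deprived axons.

I need two readouts. Withdrawal disorders spectrin without reducing coverage, whereas this dose preserves most rings but empties some stretches. Scoring only stained regions would flatter the drug, and including blanks would confuse absence with disorder.

I'll choose axons by tubulin alone, staying distal because even healthy proximal axons can look poorly periodic. That evidence is limited, so I'll check my controls. For coverage, I'll divide spectrin-positive centerline length by total tubulin centerline length. For order, I'll subtract the 95 nm autocorrelation trough from the 190 nm peak, with and without empty segments. My drug-plus-NGF coverslips will show the drug's own damage.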